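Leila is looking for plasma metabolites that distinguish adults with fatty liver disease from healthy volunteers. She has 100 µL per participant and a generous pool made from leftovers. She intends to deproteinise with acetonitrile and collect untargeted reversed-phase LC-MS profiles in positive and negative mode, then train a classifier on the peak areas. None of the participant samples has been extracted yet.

**1. What property of plasma should shape her preparation?**

Many hydrophobic metabolites in plasma are bound to carrier proteins. Adding acetonitrile straight away probably discards some of them with the precipitate, leaving smaller and less repeatable peaks that can obscure group differences. Acidifying beforehand improves the signal, possibly by freeing these molecules, although that explanation has not been proved. Once the pellet has been removed, adding acid brings no recovery.

**2. How exactly should she extract each sample?**

She should first bring the plasma to 1% (v/v) formic acid. This is roughly the threshold for the benefit, and going as high as 5% offers no extra gain. The volume needed is sample volume / (stock percentage − 1), which for a 10% aqueous stock is 100/9, or 11.1 µL.

She vortexes for 30 seconds and places the tubes on ice, keeping acid contact short and equal. Only then does she add four volumes of cold acetonitrile, about 445 µL, and vortex for another 30 seconds. After 30 minutes of chilling, she centrifuges for 15 minutes at 16,000 × g and 4 °C and keeps the supernatant. Blanks and pooled controls go through identical steps.

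**3. How should she decide whether to use this for the study?**

Because the supporting evidence is narrow, she should extract her pool at least five times with acid and five times without, measuring both polarities. For every feature, she computes CV = 100 × standard deviation / mean. She adopts the acid step if signals rise, more features pass the 30% and 5% CV cutoffs, and her key analytes are retained. Glycine, glutamine, phenylalanine and tryptophan deserve attention because they can decline.

She should anticipate greater intensity in both modes but better agreement mainly in positive mode. Total feature count may dip and should not decide the matter. Finally, she must keep to one extraction, since switching can change which features separate the groups.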